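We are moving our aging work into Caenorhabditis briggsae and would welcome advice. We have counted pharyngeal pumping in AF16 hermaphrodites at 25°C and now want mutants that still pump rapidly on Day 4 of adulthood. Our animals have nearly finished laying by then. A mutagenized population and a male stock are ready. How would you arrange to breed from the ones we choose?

I would try a brief FUdR treatment before mating, since males alone may yield fewer offspring. In C. elegans at 23°C, 25 µM from 48 to 72 hours after egg preparation can improve Day 4 cross-fertility. Evidence is limited even there, and it may not transfer. Match the stage by treating for about a day, from late L4 to young adult, then wash onto seeded, drug-free plates. Add Day 1 males on Day 4. First compare viable broods from treated and untreated AF16, mated and unmated, and adopt the treatment if it helps.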